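Does a dark patch in a stained section mean that nothing is there? In prion disease with the F198S mutation, real amyloid cores can stay dark under dyes that reveal another variant's plaques, possibly because their fold differs. A signal validated for one form says little about the rest.

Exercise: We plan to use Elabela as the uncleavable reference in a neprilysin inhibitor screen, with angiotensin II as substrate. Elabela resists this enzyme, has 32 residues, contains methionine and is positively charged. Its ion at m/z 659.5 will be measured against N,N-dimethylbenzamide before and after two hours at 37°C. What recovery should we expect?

Solution: The reference is being recognized in just one guise, so a change of guise will register as loss. The selected ion acts as the dye, and oxidized Elabela as the dark core. Apparent recovery could be as low as about 60%, depending on the preparation, and sound wells might be discarded.

Resistance to cleavage does not prevent oxidation, which can affect nearly half of this peptide in that time. Those molecules are still full length and belong in the recovery. Enzyme-free wells may not oxidize equally, so they cannot supply a correction. Confirm the forms by full scans, record 662.1 and 664.8 in every well, and add their areas to that at 659.5 before normalizing. That total should stay near 100%.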